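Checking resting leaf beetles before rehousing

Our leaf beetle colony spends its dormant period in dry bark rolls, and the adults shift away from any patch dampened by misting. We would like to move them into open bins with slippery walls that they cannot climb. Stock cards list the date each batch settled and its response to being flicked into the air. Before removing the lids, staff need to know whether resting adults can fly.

1. Do not clear a batch on its flick record. Dormant beetles may ignore being airborne while remaining fully able to fly.
2. Inside a cage, set an earthen tile in a tray and half cover it with water, leaving the exposed surface wet. These beetles avoid damp, so this supplies a motive to leave.
3. Keep water between the tile and every wall. A beetle that can walk away has no need to fly.
4. Add about 20 randomly chosen dormant adults. Watch for a fixed period set comfortably beyond the slowest takeoff in a pilot, because no standard duration exists.
5. Log takeoffs out of the total, listing water entries separately, since swimming says nothing about wings. Any flight means the lids stay on.
6. Retest monthly until after arousal, as ability may change.
7. Treat a blank result as unresolved. This technique is supported only in one darkling beetle, so check it with active adults and try another escape stimulus. Some diapausing beetles do lose their flight muscles, but confirming that takes dissection.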